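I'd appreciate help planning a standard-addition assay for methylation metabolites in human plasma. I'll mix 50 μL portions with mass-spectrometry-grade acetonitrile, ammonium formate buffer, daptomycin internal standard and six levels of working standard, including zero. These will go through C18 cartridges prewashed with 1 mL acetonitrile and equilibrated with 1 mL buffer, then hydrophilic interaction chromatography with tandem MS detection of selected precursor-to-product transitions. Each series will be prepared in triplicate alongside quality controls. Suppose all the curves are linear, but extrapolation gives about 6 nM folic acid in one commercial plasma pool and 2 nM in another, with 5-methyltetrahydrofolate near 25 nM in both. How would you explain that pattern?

Standard addition corrects for each pool's recovery and ion suppression, but it counts any background peak as endogenous analyte, so I would first consider your solvents and cartridges. A contaminant would have to survive the prewash or come from clean reagents, then match both folic acid's retention time and its transition. That is unlikely, and a shared background would add about equally to both pools. It could inflate the 2 nM value, but would hardly create a 4 nM gap. An extracted reagent blank and a qualifier transition would check the low value.

Folate breakdown during storage is another possibility, since tetrahydrofolate and dihydrofolate can oxidise partly to folic acid. However, they are normally too scarce in plasma to supply an extra 4 nM, and 5-methyltetrahydrofolate oxidises mainly to other products that retain its methyl group.

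The likeliest explanation is that the first pool really contains more unmetabolised folic acid, reflecting its donors' supplements, fortified food or shorter time since eating. Human dihydrofolate reductase handles folic acid slowly, so recent intake can raise it severalfold, while 5-methyltetrahydrofolate reflects broader folate status and can remain at an ordinary 25 nM. A few supplement users could shift a whole pool, so ask the suppliers about fasting and country of collection.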